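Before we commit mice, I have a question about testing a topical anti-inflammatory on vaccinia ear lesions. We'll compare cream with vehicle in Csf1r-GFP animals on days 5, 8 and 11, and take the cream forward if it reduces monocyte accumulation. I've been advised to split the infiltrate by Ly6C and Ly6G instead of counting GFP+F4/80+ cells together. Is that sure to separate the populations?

Yes. In vaccinia-infected ear skin, that stain separates Ly6C+Ly6G- monocytes from Ly6C+Ly6G+ cells, and the two differ in iNOS, type I interferon and reactive oxygen production.

Your original gate would combine them. For at least one strain, the Ly6G+ cells show Csf1r-GFP, F4/80 and CD68 signals on day 5. They accumulate behind the monocytes and become the leading reporter-positive population after day 7. A cream that reduced only those cells could appear to suppress monocytes, while a real fall in monocytes could be buried in the total.

Run the experiment as follows.

1. Keep all three harvests, with vehicle-treated animals at each, so that you sample both sides of the changeover.
2. Process both arms together. Stain for viability, CD11b, Ly6C, Ly6G (clone 1A8), F4/80, CD19, CD90 and NK1.1, and add counting beads.
3. Take live CD11b+ singlets and discard those bearing CD19, CD90 or NK1.1. Do not require GFP, because from day 7 part of the CD11b+ infiltrate is reporter-negative.
4. Draw the Ly6C+Ly6G- and Ly6C+Ly6G+ gates, and inspect them in both arms in case treatment changes staining intensity.
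5. Read GFP and F4/80 within each subset. Use fluorescence-minus-one and isotype controls for F4/80, and for CD68 if you include it.
6. Calculate the Ly6G+ share of live GFP+F4/80+ cells by arm and day to see how large the overlap is with your strain.
7. Compare absolute numbers per ear, since losing one subset raises the other's percentage.

The stain will not tell you where the Ly6G+ cells come from or whether they are neutrophils. Tracing their origin would require cell transfer or fate mapping, but your decision does not depend on it. Report them by their markers, and advance the cream if it lowers Ly6C+Ly6G- numbers relative to vehicle.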